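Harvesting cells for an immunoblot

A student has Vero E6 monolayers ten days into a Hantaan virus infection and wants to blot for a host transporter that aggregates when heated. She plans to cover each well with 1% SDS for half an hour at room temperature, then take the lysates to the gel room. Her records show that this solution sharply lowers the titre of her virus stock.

These lysates may still be infectious. Unheated SDS can destroy free hantavirus yet fail on infected cells, while gentler 0.5% NP-40 can leave none detectable. She should try NP-40 for 30 minutes and, because the evidence is narrow, verify it on her densest infected monolayers. This means removing the detergent, culturing the material on fresh cells for at least 7–9 days, and testing the supernatant by immunostained plaque assay. Saline-treated infected cells and virus-spiked, processed uninfected lysate must both score positive. Release requires every treated replicate to be negative, plus biosafety approval.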